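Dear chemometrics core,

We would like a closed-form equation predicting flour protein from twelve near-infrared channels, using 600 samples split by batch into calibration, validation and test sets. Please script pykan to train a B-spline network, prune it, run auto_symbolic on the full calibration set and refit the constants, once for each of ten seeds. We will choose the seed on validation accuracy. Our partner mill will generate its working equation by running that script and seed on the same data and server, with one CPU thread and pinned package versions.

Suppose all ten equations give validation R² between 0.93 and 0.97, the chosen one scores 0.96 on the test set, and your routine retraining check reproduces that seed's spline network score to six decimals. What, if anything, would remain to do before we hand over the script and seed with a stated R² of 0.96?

The retraining check reproduces the spline network, but the mill will use an equation that lies beyond pruning, symbolic selection and refitting. So I need to ask whether agreement at the first stage carries through to the last.

The score itself worries me little. Splitting by batch guards against leakage, choosing on validation leaves the test set untouched, and ten results between 0.93 and 0.97 suggest that good accuracy is no fluke. The same server, one thread and pinned packages also remove most of the usual reasons for runs to differ.

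What gives me pause is the input. Symbolic fitting is most decisive when variables move independently and each curve has a distinctive shape. Near-infrared channels are strongly correlated, and their relation to protein is probably close to linear. Over such a range, a sine, a tanh and a shallow quadratic can fit an edge almost equally well, yet auto_symbolic must pick one. Scores matching to six decimals do not establish identical spline coefficients, and the least squares routines underneath may leave tiny numerical differences that a seed does not control. One flipped choice would send the refit towards another equation. I would expect that equation to predict well too, but it would not be the one that earned 0.96.

Correlated channels also encourage large terms that nearly cancel. Constants rounded for display could then give noticeably worse predictions than the model held in memory, even if every run is identical.

I think an exact repeat is more likely than not, but our check has not shown it, and the mill has no need to depend on it. I would save the chosen equation at full precision, with its input scaling, and make that the working deliverable, with the script and seed supplied as its record. Before sending it, I would evaluate that exported file on the raw test channels outside pykan. If it returns the same predictions, you can state a test R² of 0.96 for that equation.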